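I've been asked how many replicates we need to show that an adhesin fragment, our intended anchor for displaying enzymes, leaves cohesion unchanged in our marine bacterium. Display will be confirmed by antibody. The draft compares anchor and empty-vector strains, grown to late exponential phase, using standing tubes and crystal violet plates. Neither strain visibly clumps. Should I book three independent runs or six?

Before counting runs, I notice that our claim would rest on the absence of a signal several steps removed from the property itself. If one of those steps fails, a true positive reads negative in every replicate. Yeast repair reporters do this: a colony can carry a correctly rebuilt nutritional gene and still not grow on the selective plate. Nobody knows why.

Our equivalents of growing on the plate are forming sinkable clumps and clinging to a well. Six runs might only make me more confident in calling a sticky anchor neutral.

A protein can leave both readings untouched and still hold cells together once packed, so the replicates belong in a pellet dispersal test. I'll spin 5 mL at OD600 0.5 (3,200 × g, five minutes), roll the undisturbed tubes at 33 rpm, and sample the top over two hours. Typical effect sizes are unknown, so three independent runs will estimate the scatter in area under the OD curve, and that will set the final number. I'll choose a margin beforehand, and call the anchor neutral only if the confidence interval for the difference fits inside it.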